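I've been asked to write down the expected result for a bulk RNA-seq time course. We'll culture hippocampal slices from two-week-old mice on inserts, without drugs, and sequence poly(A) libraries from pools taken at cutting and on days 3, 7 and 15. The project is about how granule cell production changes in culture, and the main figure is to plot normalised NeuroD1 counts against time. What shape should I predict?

My first impulse is to draw whatever I expect neurogenesis to do. But that assumes that a label for a passing cell state in the mouse keeps its meaning when summed over an explant. Sequencing ground-up tissue tells me how much message there is, and nothing about who holds it. If cells that have left the state go on expressing the gene, the curve will be flatter than the true change in output. Our figure would then suggest lasting neurogenesis where little remained.

I know that in slices from week-old mice, NeuroD1 by qPCR can sit near baseline for two weeks while granule cell production falls about 90%. Persistence in maturing granule cells is a possible explanation, still untested. Changing the instrument won't remove a mismatch that lies in the RNA, though our older donors might behave differently.

I'll therefore write that NeuroD1 may well be flat, and that this wouldn't demonstrate preserved production. I'll propose plotting DCX and Hes5, borrowing from the younger slices a provisional expectation of about half by day 3 and 20–30% later. I'll also reserve sister slices for 48 hours of BrdU from day 0 or day 7, followed by a 14-day chase and BrdU/Prox1 counts. If those counts fall, only transcripts that fall too will go in the figure.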